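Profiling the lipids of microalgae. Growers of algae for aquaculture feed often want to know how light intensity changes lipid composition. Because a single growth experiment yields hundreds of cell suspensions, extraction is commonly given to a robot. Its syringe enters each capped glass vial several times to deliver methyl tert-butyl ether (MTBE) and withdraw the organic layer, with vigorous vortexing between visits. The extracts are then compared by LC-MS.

The customary closure is a PTFE/silicone septum, whose inert face protects the sample only while intact. Repeated piercing cracks that face, and swirling MTBE leaches polysiloxanes from the silicone, potentially suppressing lipid signals. Use unbacked PTFE discs instead, which can lower these peaks a hundredfold or more. Pair them with a conical side-port needle, since a blunt one can punch out fragments. The discs do not reseal, but they work if vials are kept cold and extracted promptly. Confirm the benefit on your instrument with blanks that undergo every puncture and mixing step.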